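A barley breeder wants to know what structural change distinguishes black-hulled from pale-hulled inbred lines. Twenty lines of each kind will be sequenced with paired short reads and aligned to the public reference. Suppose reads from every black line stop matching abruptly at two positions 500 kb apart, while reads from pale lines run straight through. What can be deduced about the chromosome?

An aligner puts each read at its best available match and clips whatever does not fit. Three things follow.

First, if black lines carry a segment that the reference lacks, reads crossing its edges are clipped at its true position. Second, reads from that segment have no correct destination, so a partial match elsewhere can collect them. Third, both piles come from one allele, so both track hull colour. Joining them because they share that linkage is therefore unsafe.

This happens at cattle KIT, where the second pile marks intact DNA. It is untested in barley, so both positions here are candidates.

The deciding evidence must be a molecule that crosses each site. Obtain spanning long reads from a homozygous black line and a pale line. A carrier sequence matching the reference from flank to flank shows an intact site, whereas a real breakpoint interrupts that match.

Finally, misplaced reads need their source restored. Correct any recovered segment with short reads, insert it into the reference and remap all forty lines, inspecting both positions. Give the breeder only the breakpoints that the spanning reads show.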